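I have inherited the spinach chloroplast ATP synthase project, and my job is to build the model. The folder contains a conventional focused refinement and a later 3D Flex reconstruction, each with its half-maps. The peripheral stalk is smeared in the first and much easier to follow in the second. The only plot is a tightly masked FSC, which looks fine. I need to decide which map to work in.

That plot can't decide it. Both halves share a deformation model, and masking could hide correlated solvent noise. I'll compute unmasked FSCs from both jobs' unfiltered half-maps, out to Nyquist. If only the flexible curve plateaus or rebounds at high frequency, I'll suspect overfitting. Then that map gets used just for a restrained stalk fit, filtered to the stalk's local resolution, which must be clearly coarser than the anomaly's onset. I'll refine the full model against the focused map with reference restraints. A clean curve and better density would let me use the flexible map throughout.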